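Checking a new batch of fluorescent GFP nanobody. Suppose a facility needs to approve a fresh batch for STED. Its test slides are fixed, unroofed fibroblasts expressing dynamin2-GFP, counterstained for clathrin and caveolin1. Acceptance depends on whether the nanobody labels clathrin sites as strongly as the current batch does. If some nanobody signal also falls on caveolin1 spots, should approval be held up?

A hasty rejection would throw away a good reagent over an expected pattern. Tagged dynamin2 coincides with a small share of caveolae on fibroblast membranes, so such spots do not by themselves indicate faulty labeling.

That coincidence would need investigating if the aim were to declare dynamin2 a caveolar protein. An overexpressed mutant can even approach the overlap of a real caveolar resident while sitting largely at clathrin sites. Here, though, acceptance rests on the clathrin sites alone, where strong dynamin2 signal belongs. Whatever accounts for the caveolar spots, they do not alter that result.

Run the routine batch test. Label parallel slides with the old and new nanobody at equal concentrations, choose cells with similar GFP expression, and keep the laser and detector settings fixed. Compare background-subtracted intensity over the clathrin structures, and use untransfected cells to check for nonspecific sticking. If labeling is weak, check the dilution and storage and repeat it. If it matches the current batch and untransfected membranes stay dark, release the new batch.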